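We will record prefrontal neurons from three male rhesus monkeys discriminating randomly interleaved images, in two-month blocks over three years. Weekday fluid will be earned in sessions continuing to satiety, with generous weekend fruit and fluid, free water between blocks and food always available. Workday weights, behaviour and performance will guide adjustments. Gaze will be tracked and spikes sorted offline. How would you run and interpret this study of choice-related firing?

Let's imagine we reported choice signals that proved misleading, although weights and performance looked fine. Could hidden dehydration or kidney damage be responsible? We would need a substantial deficit that persisted or accumulated. But our monkeys drink to satiety each workday, get generous weekend fluid and have free water between blocks. Concentrating urine between drinks is normal kidney function, and sustained underdrinking would usually reduce eating and weight, which we track. That explanation is unlikely.

Could we have mistaken fading thirst or electrode drift for choice coding? Both change firing slowly, whereas our images are randomly interleaved, so neither should consistently favour one image. Choices could become biased as the animal loses interest, but we can include trial number and drop the disengaged tail of each session.

Could the neurons simply be following the image or an eye movement? On correct trials, image and choice go together, so we separate them by comparing different choices for the same image and using our gaze records.

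We would therefore run the study with the fluid schedule as planned, including some discriminations hard enough to yield both choices. We would analyse stable, well-isolated units before response onset, accounting for image, gaze, recent reward and time in session. Firing that still predicts the response can be read as choice-related activity in physiologically normal, motivated monkeys, although recording alone does not show that it causes the choice.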